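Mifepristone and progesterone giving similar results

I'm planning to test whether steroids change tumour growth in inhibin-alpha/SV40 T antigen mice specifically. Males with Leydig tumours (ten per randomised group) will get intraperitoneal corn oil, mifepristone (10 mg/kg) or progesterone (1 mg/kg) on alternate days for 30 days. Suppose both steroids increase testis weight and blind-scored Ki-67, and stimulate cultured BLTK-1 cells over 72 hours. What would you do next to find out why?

If I picture a Leydig tumour cell in these mice, it receives a pulse of steroid every other day on top of its own steroid output and pituitary LH. At the classical progesterone receptor, the two drugs should usually push it in opposite directions. If both make it divide, I suspect a shared target elsewhere.

The cell could be responding to altered LH, or to mifepristone's glucocorticoid blockade. But a BLTK-1 cell has no pituitary or adrenal to listen to and still responds over 72 hours, so systemic feedback is unlikely to be the whole explanation. Higher Ki-67 also argues against the extra weight being merely fluid.

I also wonder whether the steroids turn up the inhibin-alpha promoter, giving the cell more T antigen. BLTK-1 carries the same transgene, so it cannot exclude this. However, both drugs would have to raise T antigen enough to accelerate cells whose p53 and Rb are already restrained by it, and nothing here points to that. Since the question concerns these mice specifically, it would be a mechanism for a real growth effect, limiting only extrapolation to other tumours. A T antigen blot on the collected samples would address it.

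My leading explanation is therefore that both steroids act directly through non-classical progesterone signalling, with PGRMC1 as the first candidate. I would measure classical PR, PGRMC1 and the membrane progesterone receptors in tumours and BLTK-1 cells, then knock down PGRMC1 and repeat both dose responses in steroid-stripped serum, with classical PR and glucocorticoid receptor knockdowns for comparison. Losing both responses while basal growth continues, and regaining them on re-expression, would implicate PGRMC1. I would then use early transcriptional changes to identify the downstream growth pathway, confirm it in the treated tumours and test whether blocking it prevents the effect in vivo.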